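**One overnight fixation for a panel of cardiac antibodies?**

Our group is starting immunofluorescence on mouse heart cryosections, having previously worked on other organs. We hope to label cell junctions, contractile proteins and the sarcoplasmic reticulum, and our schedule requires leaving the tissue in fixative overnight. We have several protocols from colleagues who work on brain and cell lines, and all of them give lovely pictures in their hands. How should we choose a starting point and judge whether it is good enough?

Fixative additives act differently in different tissues, and the acetic acid that serves glyoxal well in brain and cultured cells can cancel its benefit in heart. Less than 1% can cost you most of your N-cadherin contrast, while 9% glyoxal with 8% acid also shrivels the muscle.

Begin with glyoxal and PBS only. Multiply the final volume by 3 and divide by the stock percentage: for 200 mL, use 15 mL of 40% stock plus 185 mL PBS. Perfuse after clearing the blood with PBS, leave overnight at 4°C, then wash, cryoprotect and section.

For each antibody, compare this with versions containing either 0.8% acetic acid or 20% ethanol, and with 15-minute and overnight 4% paraformaldehyde. Score intensity profiles by dividing peaks by valleys. Merely matching overnight paraformaldehyde proves little, as both preparations may be poor.

The evidence base is small, so let your own slides decide. Sarcoplasmic reticulum staining tolerates acid better, and periostin or VE-cadherin may not benefit from glyoxal. Record each solution's pH, because it remains unclear whether acidity or acetate does the harm.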